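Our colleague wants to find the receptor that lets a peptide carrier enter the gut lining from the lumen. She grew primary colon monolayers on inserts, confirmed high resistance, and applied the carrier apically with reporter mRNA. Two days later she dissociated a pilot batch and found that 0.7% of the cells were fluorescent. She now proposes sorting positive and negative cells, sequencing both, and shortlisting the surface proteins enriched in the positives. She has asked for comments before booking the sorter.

The detail that stands out is 0.7%, a fraction small enough to come entirely from stray unpolarized cells resting on the monolayer. Resistance cannot reveal them, and the sorter will pool them with everything else. Since they may expose receptors that polarized cells keep basolateral, her shortlist could feature proteins that are unreachable from the lumen.

Before sequencing, she should stain intact inserts for nuclei, ZO-1 and E-cadherin and collect confocal stacks at 1 µm spacing or finer. Each fluorescent cell needs inspecting from the side, in XZ and YZ. Those level with their neighbors and sharing the junctional belt go in one tally, and those above the belt go in another. Sorting is justified if the second group contributes little.

If that group is large, she should check whether its cells were expelled after uptake, by comparing surface cell numbers on undosed inserts, fixing earlier and examining apical washes. The evidence for this artifact is qualitative and comes from a different system, so her carrier may well enter apically. These checks will help her find out.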